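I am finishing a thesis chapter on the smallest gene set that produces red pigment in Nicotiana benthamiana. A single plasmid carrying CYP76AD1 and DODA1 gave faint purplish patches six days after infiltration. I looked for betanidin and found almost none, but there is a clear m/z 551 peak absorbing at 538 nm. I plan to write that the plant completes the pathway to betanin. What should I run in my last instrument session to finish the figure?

Use the session to compare retention times with two standards, gomphrenin I and betanin. Gomphrenin I is your likelier product, probably because the host glucosylates betanidin at position 6 rather than 5 when you provide no glucosyltransferase. The isomers share m/z 551 and absorb alike, so your present data cannot support that sentence. Confirm that the standards separate on C18, inject your extract, and then co-inject it with each in turn. The match should give one taller, unsplit peak. This expectation has only narrow support, so let those traces determine your wording.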